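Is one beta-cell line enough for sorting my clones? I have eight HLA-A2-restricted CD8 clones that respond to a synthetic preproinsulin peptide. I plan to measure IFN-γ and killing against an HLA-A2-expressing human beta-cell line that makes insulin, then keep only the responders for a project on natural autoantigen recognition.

I would use more. Antigen expression doesn't guarantee recognition: in hepatitis B, some S172-specific TCRs ignore envelope-positive HepG2.2.15, and that group includes a receptor that recognizes infected HLA-A2 HepaRG. Check whether your clones have a similar blind spot.

Run an unrelated HLA-A2-positive line transfected with full-length preproinsulin beside its empty-vector control, adding no peptide. Since you haven't started, try both modest and strong expression, so that antigen level varies along with cell type. Keep any clone with an antigen-dependent response, and take it on to HLA-matched primary islets.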